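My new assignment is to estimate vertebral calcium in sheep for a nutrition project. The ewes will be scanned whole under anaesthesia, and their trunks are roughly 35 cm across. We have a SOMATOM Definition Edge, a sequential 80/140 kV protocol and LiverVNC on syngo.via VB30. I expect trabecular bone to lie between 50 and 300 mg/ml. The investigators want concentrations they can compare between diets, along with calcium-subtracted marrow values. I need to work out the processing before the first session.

My first thought is to type in calcium's ratio and leave the rest alone, but that fails in a trunk this wide. LiverVNC's beam-hardening correction expects a head-sized ratio and adjusts it for size as if it were iodine's. Calcium varies less, so it gets overcorrected. At abdomen size, that loses about a fifth of the concentration and leaves mineral in the marrow image. Entering a body ratio with the correction still active counts size twice, and quieter images would be just as biased.

So this is my order of work:

1. I will switch the iodine correction off, which matters most.
2. I will scan 50, 100 and 300 mg/ml calcium inserts in a ewe-sized phantom with the protocol the animals will get.
3. I will fit 80 kV HU against 140 kV HU and enter the slope. I expect about 1.57. The head value of 1.52 would put dense bone out by roughly 60 HU.
4. On a separate scan, I will include a calcium-free insert of the same base material and read it in the ordinary mixed image, since decomposition could corrupt it too.
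5. Having agreed a tolerance with the investigators, I will compare the inserts' virtual non-calcium values with that control, under both our usual settings and the matched ones. I would keep the usual settings if they passed, adopt the matched ones if only they passed, and trust neither if both failed.

If we move to split-filter scanning, I must calibrate afresh, because its ratio goes down with size while the sequential one goes up.

The fix is established in phantoms on our system, and accuracy in living sheep may be lower, which I will state in the methods. I will book the phantom session ahead of the first ewe.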